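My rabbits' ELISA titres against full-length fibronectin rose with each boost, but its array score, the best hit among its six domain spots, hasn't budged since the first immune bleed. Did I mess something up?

Probably not. My bet is that your best spot was already saturated at the first immune bleed. A score that takes the maximum of six stops moving once one domain hits its ceiling, whereas an ELISA titre comes from a dilution series and can keep climbing.

Plot the six domains separately from your existing scans, as the other five may have been rising all along. If so, score each bleed as the mean of all six normalised log signals. Include the bright domain, since it may be your strongest real response, but show the separate curves too, because it will still dampen the rise.

If the top spot is near 65,535 on a 16-bit scanner, rescan at lower gain. A plateau below that can still mean all its antigen is occupied, so run the first and latest immune bleeds together in fourfold dilutions from 1:100 to about 1:400,000, with a pre-immune control. If the later curve shifts towards higher dilutions, you have your answer, and can report a titre for each domain.

If the curves overlap for all six domains, the extra antibodies probably recognise something the spots lack, such as regions between or outside your fragments, or epitopes needing native folding. Check by printing full-length fibronectin alongside them, or running the domains in your ELISA. Should the winning spot be just as bright with pre-immune serum or secondary alone, it's background and should come out of the score.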